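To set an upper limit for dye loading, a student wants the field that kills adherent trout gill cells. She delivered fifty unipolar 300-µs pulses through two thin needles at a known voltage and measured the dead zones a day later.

Death stops where the field drops below threshold, so threshold = V × e(r): voltage times simulated field per volt at the border.

This requires the true field. Pulses of roughly 100 µs or longer can cover thin cathodes with bubbles, distorting it unpredictably. Hence, repeat with a wider cathode and measure r sideways from the thin anode's center.

It also requires the true radius. Overnight detachment and regrowth can reduce r, inflating the threshold. Hence, stain with propidium at 2–4 hours.

Findings vary between labs, so check for gas and compare voltages and staining times.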